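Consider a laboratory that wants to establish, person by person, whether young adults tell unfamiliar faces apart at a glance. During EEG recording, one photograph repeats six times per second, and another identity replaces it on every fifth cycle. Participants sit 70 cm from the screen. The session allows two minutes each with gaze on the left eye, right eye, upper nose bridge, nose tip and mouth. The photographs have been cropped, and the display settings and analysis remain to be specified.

The decisive setting is face height, which should be at least about 6.7°, or 8.2 cm at this distance. Further enlargement adds little to detection. A 3° face seems attractive because every feature falls near the fovea, but it elicits a much weaker identity response without evidently removing fixation differences. Expect only about one adult in seven to pass at all five positions, compared with roughly two thirds at an adequate size.

For analysis, choose harmonics of 1.2 Hz from the group spectrum, excluding multiples of 6 Hz. Within each person and condition, sum segments centered on these harmonics and pool occipitotemporal electrodes. Estimate noise from about 20 surrounding bins, dropping the adjacent bins and the two most extreme. Detection requires (target amplitude − noise mean)/noise SD to exceed 1.64. A clear 6 Hz peak confirms only visual synchronization, since it survives even with undersized faces.

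When a session permits just one position, fixation immediately below the nasion is a reasonable compromise. Evidence for its superiority is thin, so anyone who fails there should be retested elsewhere on the face.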